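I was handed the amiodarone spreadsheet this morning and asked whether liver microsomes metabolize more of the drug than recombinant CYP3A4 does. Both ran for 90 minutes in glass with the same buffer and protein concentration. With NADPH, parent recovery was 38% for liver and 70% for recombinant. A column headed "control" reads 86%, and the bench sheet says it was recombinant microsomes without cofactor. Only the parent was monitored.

My instinct is to subtract both numbers from 86, but that column describes only the recombinant preparation. For that pair I get 16 points of depletion, provided it exceeds replicate scatter.

What would liver read without NADPH? It might read 38% too. Amiodarone is very hydrophobic, and background losses can sit tens of points apart between preparations despite identical glassware and protein. I'll enter "38% recovered, fraction metabolized undetermined," with no tentative figure or ranking. The evidence behind this worry is narrow, so I need to measure amiodarone's behavior myself.

I'll repeat both preparations in replicate with and without NADPH, adding a buffer-only drug blank and non-expressing host microsomes with NADPH. Time-zero samples, checked against the amount added, will expose immediate losses. Each preparation then gets its own calculation: 100 × (parent without NADPH − parent with NADPH) / starting parent.

I'll also order desethylamiodarone standard and check our stock for it. If background rivals depletion, product formation becomes my main readout, compared only over the early, linear interval.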